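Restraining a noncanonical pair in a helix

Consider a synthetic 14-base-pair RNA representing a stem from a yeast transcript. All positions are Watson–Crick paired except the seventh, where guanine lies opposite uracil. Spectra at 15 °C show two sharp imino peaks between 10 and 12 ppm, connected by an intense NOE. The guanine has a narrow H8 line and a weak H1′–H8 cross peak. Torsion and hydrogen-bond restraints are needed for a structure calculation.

Upfield imino signals arise when the protons bond to carbonyl oxygens or lie exposed to solvent. A weak H1′–H8 NOE arises when the protons are far apart, as in an anti nucleotide, or when exchange broadens the peak.

These alternatives matter when guanine faces another guanine. Such bases often alternate between syn–anti and anti–syn Hoogsteen arrangements, hiding the strong syn NOE and leaving one imino unbonded. That case calls for trapping one arrangement with N1-methylguanosine and measuring C8 shifts.

Here the partner is uracil, which forms an ordinary wobble pair with no second guanine to trade roles. The narrow lines support taking intensities at face value, and the intense imino–imino NOE is characteristic of a wobble. No modified sample is needed.

Restrain both residues as anti. Add hydrogen bonds from the guanine imino to uracil O2 and from the uracil imino to guanine O6. Calibrate nonexchangeable proton distances at short mixing time with r = r_ref × (I_ref/I)^(1/6), using about 2.45 Å for cytosine H5–H6. Then refine normally and inspect any violations.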